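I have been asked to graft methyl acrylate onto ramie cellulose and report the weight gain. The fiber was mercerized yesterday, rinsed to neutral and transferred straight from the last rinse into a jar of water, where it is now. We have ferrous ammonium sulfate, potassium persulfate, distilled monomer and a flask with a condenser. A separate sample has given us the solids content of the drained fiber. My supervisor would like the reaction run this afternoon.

Does anything stop me from starting today? Cellulose that has been dried after mercerization can graft very poorly, probably because its pores close, and I would give such fiber a day in water first. This ramie went directly from the rinse into the jar, so there is no drying to undo. I can go ahead.

I will use the solids content to weigh out the equivalent of 0.5 g of dry fiber and bring the water to 100 mL. The flask goes in the fume hood under its condenser, in air. At 40 °C I will add equimolar iron salt and persulfate, taking a few millimolar as my first guess, and stir for 10–15 minutes. Then I will slowly add monomer to 0.24 mol/L and hold at 55–65 °C for two hours.

After a water wash, the product gets 72 hours of Soxhlet extraction with acetone and is dried. Percent grafting is 100 × (extracted dry mass − starting dry mass) / starting dry mass. I will report it once a second extraction leaves the mass unchanged.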